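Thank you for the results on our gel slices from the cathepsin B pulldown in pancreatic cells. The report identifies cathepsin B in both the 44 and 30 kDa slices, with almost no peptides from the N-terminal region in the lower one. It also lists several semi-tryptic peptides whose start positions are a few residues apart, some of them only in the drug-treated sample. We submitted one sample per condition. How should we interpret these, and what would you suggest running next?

The 44 kDa band is most likely procathepsin B and the 30 kDa band the mature single-chain enzyme, since removal of the propeptide explains the missing N-terminal peptides.

Staggered semi-tryptic starts near the propeptide junction (around residue 80 in the human preproprotein) would fit cleavage followed by trimming. The drug may alter this, but with one sample per condition, those peptides could simply have been missed in the control. I would proceed in this order:

1. Have us recheck the existing data. Mapping the starts and extracting their ion signals from both runs will show whether they are really absent from the control. Nested peptides that coelute exactly suggest in-source fragmentation, while scattered starts suggest degradation.
2. Blot inputs and pulldowns over a drug time course, to see whether the ratio of the forms changes. Lyse cold with E-64 and serine protease inhibitors, as pancreatic samples readily digest themselves. Add E-64 after labelling if your pulldown uses an activity probe.
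3. Submit at least three, ideally four, biological replicates per condition, plus a control pulldown. Dimethyl labelling before digestion will mark pre-existing N-termini, and targeted MS can quantify them. A second enzyme such as Glu-C helps if the tryptic peptides are unsuitable.
4. Measure activity in lysates without inhibitors, using Z-Arg-Arg-AMC at pH 6 with DTT and a CA-074 control, because processing alone doesn't establish activity.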